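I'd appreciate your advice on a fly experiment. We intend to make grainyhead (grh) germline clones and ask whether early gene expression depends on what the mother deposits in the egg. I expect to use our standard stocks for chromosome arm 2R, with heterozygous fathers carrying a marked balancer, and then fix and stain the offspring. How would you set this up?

Your intended mothers won't survive with the standard 2R FRT ovoD chromosome, which is zygotically lethal in combination with grh alleles.

Put FRT42D grh over an FRT42D chromosome that expresses GFP maternally, trigger recombination with FLP, and mate those females to males lacking GFP. Eggs from heterozygous germlines glow, while those from mutant clones stay dark.

If your balancer carries ftz-lacZ, don't equate stripeless embryos with zygotic nulls, because that marker seems unreliable once maternal grh is gone. Collect generously, pull out the dark embryos by hand, and then fix them.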